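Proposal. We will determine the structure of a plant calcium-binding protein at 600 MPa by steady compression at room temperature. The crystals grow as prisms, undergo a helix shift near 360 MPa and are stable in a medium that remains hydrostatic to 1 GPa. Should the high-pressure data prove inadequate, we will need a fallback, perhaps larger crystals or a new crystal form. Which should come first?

Review. Many readers would fear shear from a solidifying medium, but yours stays hydrostatic far beyond the target.

I am more interested in the nonstop passage from one molecular state to another. Where packing couples molecules together, an orderly conversion is probably slow, and outrunning it may scramble the lattice.

Your shifted and unshifted helices could do just that. Larger crystals would then be likely to fail too, and you might spend months replacing a usable form. The precedent is narrow, resting on one crystal form of Ras, so check with an expendable crystal whether diffraction disappears near 360 MPa.

If it does, make your first fallback an overnight hold well short of that pressure. Try a fresh crystal at roughly 240 MPa, provided that volume is still decreasing linearly there. Wait 12–16 hours, confirm the pressure and proceed stepwise to 600 MPa. That holding pressure is only an estimate borrowed from Ras, so vary it or extend the wait before screening for new forms.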